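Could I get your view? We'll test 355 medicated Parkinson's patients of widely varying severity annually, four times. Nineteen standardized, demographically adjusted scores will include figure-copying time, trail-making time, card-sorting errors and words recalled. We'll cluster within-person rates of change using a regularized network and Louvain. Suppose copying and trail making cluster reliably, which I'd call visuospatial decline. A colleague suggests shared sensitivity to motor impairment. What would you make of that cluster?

Let's write down what goes into each score. Copying time and trail-making time both include looking, planning and moving a pencil against the clock. Card-sorting errors and words recalled hardly depend on hand speed. So our pair shares a motor demand as well as a visual one, in a disease that progressively slows movement.

How large is each contribution? As a rough illustration, suppose a 60-second task includes 30 seconds of drawing. If one patient's hand slows by 30% over the three years and another's stays stable, they diverge by 9 seconds. A 10% slowing of the remaining cognitive part adds just 3 seconds. The motor contribution only has to be comparable to the cognitive one to spoil the label, and with such varied severity it could readily be larger.

Medication doesn't remove this, since doses change and benefit wears off. With four annual visits, each slope leans heavily on the first and last. One final visit in an off state lengthens both times together and tilts both slopes. That shared fluctuation can produce a highly reproducible correlation across 355 people.

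Does the analysis rescue us? Demographic adjustment deals reasonably with age, sex and education, and using slopes removes stable motor differences, but neither removes motor change. The regularized network can condition only on variables we include, so two tests sharing an unmeasured influence keep their edge, and Louvain groups them.

We should therefore read this as a cluster of timed pencil tasks, probably reflecting motor and general psychomotor slowing in substantial part. Your colleague's objection holds, and the cluster alone can't establish visuospatial decline. We'd record motor scores, tapping or simple tracing speed, and time since dose at every visit, then recluster after adjusting for them. The visuospatial label becomes credible if the link survives and an untimed, minimally motor test, such as line orientation judgement, joins it.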